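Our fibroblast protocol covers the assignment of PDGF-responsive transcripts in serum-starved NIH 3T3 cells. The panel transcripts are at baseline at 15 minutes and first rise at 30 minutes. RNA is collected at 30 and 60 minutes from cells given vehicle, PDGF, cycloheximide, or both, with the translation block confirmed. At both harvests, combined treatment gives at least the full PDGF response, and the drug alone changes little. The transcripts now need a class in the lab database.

1. Compare harvest time with onset. Resistance can mislead when measured only well after a transcript rises, because early suppression may have disappeared by then. Here the 30-minute harvest coincides with the first rise, so the usual reading holds.
2. Calculate inhibition on a linear scale as 1 − (combined − vehicle)/(PDGF − vehicle), to document that it stays under the conventional 20% cutoff. A full or larger response gives zero or less.
3. Enter the transcripts as immediate early. They resist the block from the start of induction, so no further harvest is needed.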